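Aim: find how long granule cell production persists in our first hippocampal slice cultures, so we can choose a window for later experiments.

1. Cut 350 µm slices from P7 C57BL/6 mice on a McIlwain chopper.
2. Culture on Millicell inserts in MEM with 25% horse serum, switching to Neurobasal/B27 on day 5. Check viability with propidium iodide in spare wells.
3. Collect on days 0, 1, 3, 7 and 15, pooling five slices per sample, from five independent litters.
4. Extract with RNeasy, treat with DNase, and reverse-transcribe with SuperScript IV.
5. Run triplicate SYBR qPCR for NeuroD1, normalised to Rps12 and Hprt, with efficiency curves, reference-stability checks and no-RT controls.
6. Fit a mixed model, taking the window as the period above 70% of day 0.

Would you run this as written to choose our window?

I picture a dentate progenitor just after chopping. It has lost its blood supply and much of its input, and it sits among injured cells in rich serum. Over the next days it may keep making neurons, stop dividing or turn towards a glial fate. Meanwhile, its daughters born before dissection carry on differentiating and expressing NeuroD1. They could hold the signal up for days after production has stopped.

Their neighbours complicate things further. NeuroD1 is enriched in differentiating granule cells, but older hippocampal neurons also express it. As damaged neurons die and reactive glia multiply, the neuronal share of the RNA falls, so normalised NeuroD1 could drop below 70% even while granule cells are still being born. Day 0 tissue has undergone none of this remodelling, which makes it a poor yardstick. The assay could therefore give a window that is either too long or too short.

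Do the controls rescue it? DNase, no-RT wells and efficiency curves make me comfortable with the transcript measurement itself. However, Rps12 and Hprt can look stable while the cell mixture changes, and propidium iodide reports death without identifying new neurons. The day 5 medium switch may alter production, but I would leave it, since the window should describe the conditions that later experiments will use. Pooling slices is also reasonable, although it cannot recover which cells supplied the RNA.

I would not choose the window from this plan as written, because I am fairly sure that bulk NeuroD1 risks tracking maturation and tissue composition more than cell birth. My one change is to make birth dating the deciding readout. Give separate slices a short, low-dose EdU pulse at each planned time, chase for a fixed period of roughly a week, and count cells positive for both EdU and Prox1 per dentate gyrus. Define the window by the pulse dates that still yield enough new granule cells for your experiments, keeping qPCR as supporting evidence.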